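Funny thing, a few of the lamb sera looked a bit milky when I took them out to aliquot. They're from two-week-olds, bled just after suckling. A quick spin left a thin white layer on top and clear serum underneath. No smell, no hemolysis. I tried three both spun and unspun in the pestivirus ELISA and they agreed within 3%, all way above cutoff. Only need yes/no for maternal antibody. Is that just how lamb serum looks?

Yes, that's normal for lambs bled just after suckling. The milkiness is lipemia, fat from the feed circulating as chylomicrons, which float up to form the white layer you saw.

Your spun and unspun results agree and are well above cutoff, so it won't affect a yes/no call. Carry on and run the rest as they are.

If a very milky sample lands near the cutoff, spin it at about 10,000 g for 10 minutes, cold if possible so the fat firms up, and retest the clear serum from underneath.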